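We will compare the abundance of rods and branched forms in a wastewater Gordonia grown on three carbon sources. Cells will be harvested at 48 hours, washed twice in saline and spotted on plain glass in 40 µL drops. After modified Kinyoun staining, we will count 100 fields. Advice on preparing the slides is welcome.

Your specimens will have liquid poured over them before being counted, and flow removes poorly anchored objects. Botanists lose feeding aphids from leaves this way when they pour liquid nitrogen directly on them. Your rinses could likewise strip cells, lowering counts and perhaps favouring one form.

Mycobacterial broth smears need both albumin and UV-C for the improved retention I have in mind; albumin with heat alone holds poorly. Washed Gordonia is an extrapolation, so pilot it. Add 0.5% bovine serum albumin, air-dry, heat at 65°C for two hours, then give uncovered smears 10 minutes of UV-C at about 3.5 mW/cm². Write this into the proposal if coded slides retain more cells than shielded duplicates and still stain clearly.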